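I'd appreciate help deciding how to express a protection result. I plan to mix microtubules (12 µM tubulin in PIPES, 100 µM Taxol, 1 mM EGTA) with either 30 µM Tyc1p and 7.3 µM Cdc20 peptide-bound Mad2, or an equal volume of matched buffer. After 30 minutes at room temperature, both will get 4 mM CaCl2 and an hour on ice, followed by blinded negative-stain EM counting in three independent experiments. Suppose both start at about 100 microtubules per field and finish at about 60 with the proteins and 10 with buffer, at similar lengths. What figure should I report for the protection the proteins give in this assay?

Let's put the two survival figures on the board: 60 of 100 with the proteins and 10 of 100 with buffer. Our first question is whether Taxol could be producing the apparent protection, since it does stabilize microtubules against cold and calcium. Both tubes contain the same amount, though, and the buffer arm measures what it achieves alone, which is 10% survival. To explain the gap, Taxol would have to work much better in the protein tube, and that would itself be an effect of adding the proteins. It defines the conditions of our claim without accounting for the difference.

Could the proteins simply mop up the calcium? With 4 mM calcium and at most 1 mM EGTA, we have roughly 3 mM left over, against about 37 µM added protein. Even a generous ten sites per molecule would remove under 0.4 mM, so the challenge stays essentially the same.

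We should also ask whether counts reflect surviving polymer, because breakage or better sticking to the grid could inflate them. Similar lengths argue against fragmentation, and similar starting counts give no hint of an adsorption difference. We would need a sixfold bias to erase this result, and nothing here suggests one.

So we can report that Tyc1p plus peptide-bound Mad2 raised survival from about 10% to about 60%, a gain of 50 percentage points. If we want a single protection figure, the loss fell from 90 to 40 per hundred, so the proteins prevented (90 − 40)/90, or about 56%, of the loss seen with buffer. We should state that definition, calculate it for each experiment, and show both survival values beside it. The figure applies to the protein mixture acting on Taxol-stabilized microtubules under this cold and calcium challenge.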